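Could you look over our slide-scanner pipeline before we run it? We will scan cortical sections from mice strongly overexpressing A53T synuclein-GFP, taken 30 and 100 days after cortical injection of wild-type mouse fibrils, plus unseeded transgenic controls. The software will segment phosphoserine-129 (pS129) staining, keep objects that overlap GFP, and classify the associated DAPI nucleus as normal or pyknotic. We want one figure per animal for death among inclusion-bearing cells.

I'd change the segmentation order for a pilot batch. My suspicion is that you'll lose a few GFP inclusions that lack pS129, many beside pyknotic nuclei, and so underestimate death.

Segment intense, compact GFP first, with thresholds from your unseeded controls. Attach pS129 and nuclear scores afterwards, and calculate each animal's pyknotic fraction with and without the pS129 filter. Examine the negatives by confocal microscopy, using Iba1 and an amyloid dye spectrally separate from DAPI and GFP. They could be debris or condensed GFP. If they bind dye, aren't engulfed and raise the fraction, GFP-based calling would be my first try.

Also drop the single figure per animal. About half of inclusions are neuronal at 30 days, and about 90% are astrocytic at 100. Median survival with an inclusion is roughly a week for neurons and over 80 days for non-neuronal cells, and no scanner sees cells already cleared.

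Add NeuN and GFAP, export both estimates by cell type and day, and keep unconfirmed negatives in their own column.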